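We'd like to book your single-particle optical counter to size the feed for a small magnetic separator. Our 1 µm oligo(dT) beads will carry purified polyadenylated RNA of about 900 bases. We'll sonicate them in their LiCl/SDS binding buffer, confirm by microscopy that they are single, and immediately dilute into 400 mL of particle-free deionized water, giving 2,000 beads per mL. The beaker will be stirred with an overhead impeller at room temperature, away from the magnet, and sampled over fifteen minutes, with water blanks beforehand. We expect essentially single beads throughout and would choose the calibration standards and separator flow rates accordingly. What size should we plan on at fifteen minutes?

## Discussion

The beads are checked in binding buffer but measured in water, so the first issue is what that transfer changes. Removing the salt destabilizes the short dT:A duplexes, and much of the RNA may come off. A 900-base RNA is only tens of nanometres across when coiled and scatters very little beside a micron bead, so its presence or loss should barely change the reading.

Could partly released RNA bridge beads once the SDS is diluted? That requires beads to meet. At 2,000 per mL, with a Brownian collision coefficient near 10⁻¹¹ mL per second, only about two beads in a hundred thousand would encounter another in fifteen minutes. Even if stirring raised that a hundredfold and every collision stuck, well under one percent would pair. Low ionic strength also strengthens repulsion between the negatively charged surfaces. Clumps formed beforehand would matter more, but microscopy followed by immediate dilution makes those unlikely.

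Magnetic chaining should be negligible for superparamagnetic beads away from the magnet, and the overhead impeller avoids the field of a stir bar. Settling is far too slow to compete with stirring. The concentration is below the coincidence limit of typical liquid counters, and the water blanks will reveal background particles.

That leaves the difference between the beads and the calibration standards. Iron oxide changes refraction and absorption, so a counter calibrated with polystyrene may place the single-bead peak somewhat away from its physical diameter. Such an offset would be present from the first sample and remain steady, so the physical diameter is the one to use in flow calculations.

Plan on single beads of about 1 µm at fifteen minutes, and choose the standards and flow rates as intended. The very low collision rate makes this a confident expectation.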